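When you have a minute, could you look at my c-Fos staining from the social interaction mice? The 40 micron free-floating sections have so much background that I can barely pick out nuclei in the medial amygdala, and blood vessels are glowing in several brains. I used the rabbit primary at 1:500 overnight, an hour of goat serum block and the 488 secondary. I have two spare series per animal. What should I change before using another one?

My best bet is too much primary, with residual blood from uneven perfusion explaining the vessels. Before committing a series, run a pilot on a few sections from one good brain and one bad one.

1. Mount one unstained section and process another without primary. Glow in the unstained section is autofluorescence, extra signal without primary comes from the secondary, and haze only in the full stain implicates the primary.
2. Try the primary at 1:1,000, 1:2,500 and 1:5,000 for 48 hours at 4°C with rocking. Keep your hour of block, using 5% goat serum and 0.3% Triton.
3. Switch to a highly cross-adsorbed 647 secondary at 1:500 to 1:1,000 for two hours, since blood and fixed tissue fluoresce much less in far red. Use 594 if you can't image 647.
4. Wash four times for ten minutes after each antibody, with plenty of buffer and few sections per well.

Include a section with piriform cortex, which usually has clear c-Fos nuclei, so you can tell when you've diluted too far.

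If autofluorescence persists, try 0.1% Sudan Black B in 70% ethanol for five to ten minutes after staining, checking that it doesn't add far-red background. Keep the last series for DAB with a peroxide quench as your fallback, and stain all groups together once you've chosen the conditions.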